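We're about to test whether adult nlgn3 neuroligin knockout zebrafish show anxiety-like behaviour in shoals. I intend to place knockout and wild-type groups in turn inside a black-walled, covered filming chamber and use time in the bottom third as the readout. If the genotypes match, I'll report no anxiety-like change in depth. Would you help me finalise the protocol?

Add an exposed condition before drawing that conclusion. In nrxn2 mutants, enclosure reduces or even erases severe bottom-dwelling, conceivably by easing anxiety. It also brings nrxn1 shoals to the surface. Wild types show no obvious change, so your controls won't tell you whether neuroligin knockouts are affected too.

Start with four shoals of ten per genotype in each condition, using different fish for each. Keep the chamber's overhead light constant. For exposure, move the same transparent tank, filled to the same depth, to the middle of the room. Leave it uncovered under roughly 400 lux, with a light panel 40 cm behind.

Wait five minutes, then take ten minutes of side-view video. Score all three thirds, as your bottom-only readout can overlook surface crowding. With the shoal as the unit, test the genotype-by-setting interaction and give confidence intervals for both gaps.

Report extra bottom time in either condition as consistent with anxiety-like behaviour there, and report normal depth only if both conditions exclude a meaningful difference.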